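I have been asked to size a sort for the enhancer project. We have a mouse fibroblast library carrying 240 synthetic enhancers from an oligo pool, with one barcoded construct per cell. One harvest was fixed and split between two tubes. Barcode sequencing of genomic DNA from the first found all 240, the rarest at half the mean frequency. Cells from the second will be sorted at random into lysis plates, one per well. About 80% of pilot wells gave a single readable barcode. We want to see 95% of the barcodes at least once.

My first question is whether anything can change the proportions between the counting and the sampling. That is a real concern when someone sequences an amplified oligo pool and then picks colonies, because ligation, transformation and plating lie in between and can nearly eliminate designs. Here the counts come from the same fixed harvest that goes into the sorter. Whatever cloning did is already reflected in them, and nothing has to grow afterward. I can use the frequencies as they stand.

I will start by dividing each barcode's reads by the total to get its frequency, p. The pilot gives the usable fraction of wells, u = 0.8. The goal is only to observe barcodes, so I need no additional factor for a perfect enhancer sequence.

The chance of seeing a given barcode in N wells is then 1 − (1 − 0.8p)^N. I will average that over all 240 barcodes and take the smallest N at which the average reaches 0.95.

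I can bracket the answer by hand. A 95% chance requires about three expected hits per barcode. With perfectly equal frequencies, that means 3 × 240 / 0.8, or 900 wells. The rarest barcode has a frequency of 1 in 480, so even it reaches 95% at about 1,800 wells. The full calculation must land between those figures, which means three to five 384-well plates after rounding up.

I will reserve sorter time for five plates and run the actual count table to settle the number. Since the formula gives expected coverage, a particular sort may come out slightly above or below it, and I will leave a little margin for that.

We can then process the plates in order, tally distinct barcodes after each, and finish when we reach 228. No further measurement of the library is needed before the sort.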